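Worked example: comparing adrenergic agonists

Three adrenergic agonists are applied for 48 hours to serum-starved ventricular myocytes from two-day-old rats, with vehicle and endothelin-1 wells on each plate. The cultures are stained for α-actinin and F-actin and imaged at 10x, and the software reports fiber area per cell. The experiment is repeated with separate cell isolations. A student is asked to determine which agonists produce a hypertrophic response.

A hasty answer that dismissed these images as insensitive would throw away a suitable measurement. That concern belongs to human iPSC-derived cardiomyocytes, where NPPA and NPPB can rise severalfold without a matching change in the images. These myocytes come from neonatal rats, in which fiber area tracks hypertrophic gene expression, so the standard analysis applies. Confirm that endothelin-1 increases fiber area, typically by about half. Average replicate wells, normalize to vehicle within each isolation, and compare the agonists using confidence intervals across isolations.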